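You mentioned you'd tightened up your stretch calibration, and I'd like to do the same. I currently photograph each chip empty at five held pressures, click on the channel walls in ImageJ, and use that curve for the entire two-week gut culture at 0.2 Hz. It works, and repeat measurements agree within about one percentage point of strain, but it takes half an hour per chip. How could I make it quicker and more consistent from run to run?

I'd replace the clicking with one video per chip, analysed by a script. Your repeatability is already good, so the main gains are time and removing operator judgement. A few minutes per chip is realistic once it is set up.

- Fix the conditions. Use the same objective, channel position, focal plane and tubing, with the chip filled with medium and warmed to 37 °C. Run 10 to 20 cycles first so the response settles.
- Program the pressures. Record zero, your five levels for about five seconds each (longer if the walls are still moving), and zero again. Finish with five cycles at 0.2 Hz, filmed at 10 to 20 frames per second.
- Find the walls automatically. In an ImageJ macro or Python, average the intensity along a short length of channel and fit each edge to subpixel precision. Strain is the change in width divided by the resting width.
- Save the same outputs each time. The curve, the pressure for your target strain and an overlay of the detected edges let you spot a bad fit at a glance.

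The cyclic segment matters because tubing, filters and the PDMS itself can keep a chip from reaching its held strain within a five-second cycle. If the two differ by more than your one percentage point, set the pressure from the cyclic amplitude.

Test the script on your existing photographs, then on five or so chips measured both ways. If the edges are indistinct, track membrane pores instead, which also measures the surface the cells sit on more directly. If the curves prove to have the same shape, you can drop to zero and the working pressure for most chips, keeping the full series for each new batch. Without a programmable controller, manual steps during one continuous video work well too.

Spend a little of the saved time on a 30-second clip at 0.2 Hz around days 7 and 14, since an empty-chip curve cannot reveal drift during culture. Mature gut epithelium can damp the motion enough to reduce cyclic amplitude even when held strain is unchanged. That doesn't happen in every setup, so compare with your empty-chip cycles, and if amplitude has fallen, check the lines before adjusting pressure.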